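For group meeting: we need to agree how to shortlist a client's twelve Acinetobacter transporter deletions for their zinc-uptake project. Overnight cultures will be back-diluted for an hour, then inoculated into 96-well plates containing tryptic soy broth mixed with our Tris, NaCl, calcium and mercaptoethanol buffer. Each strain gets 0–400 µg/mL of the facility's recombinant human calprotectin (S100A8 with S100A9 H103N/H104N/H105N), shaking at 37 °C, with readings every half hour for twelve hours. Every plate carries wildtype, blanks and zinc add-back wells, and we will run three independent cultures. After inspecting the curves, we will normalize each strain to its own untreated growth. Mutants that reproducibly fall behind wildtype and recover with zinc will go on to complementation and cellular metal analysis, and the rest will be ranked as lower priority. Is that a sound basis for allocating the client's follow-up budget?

Our first worry is that calprotectin withholds more than zinc. The wildtype protein also captures manganese and ferrous iron, and added zinc can occupy its sites and free those metals, so a manganese transporter mutant could pass as a rescued zinc mutant. But the facility's variant lacks the S100A9 tail histidines that complete the six-histidine site. That should largely remove tight manganese and iron binding while leaving zinc binding at both sites, which suits this client's question. Copper binding may persist, but the cellular metal analysis is the place to resolve an occasional hit of that kind.

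Could the buffer mislead us? Calcium promotes calprotectin tetramer formation and strengthens metal binding, both of which we want. Mercaptoethanol keeps the protein reduced, but it can also interact with metals and stress cells, while Tris and salt could trouble a mutant with a weakened envelope. Those ingredients are in the untreated wells too, so normalizing each strain to itself should absorb most of their effects. The broth brings its own zinc, which will neutralize the lowest doses. Still, 400 µg/mL is roughly 16 µM heterodimer with two zinc sites each, probably enough for diluted broth, and the wildtype curves and add-back wells will show whether we reached limitation.

The inoculum carries stored zinc as well, which could delay a phenotype, though growth over twelve hours should dilute it. Redundant transporters could hide a real contributor, so a negative result cannot exclude a role in uptake. We are only ranking those strains lower, however, and complementation will check whether each positive really comes from its deletion.

We can go ahead as designed and put the follow-up budget toward mutants that reproducibly fall behind wildtype and recover with zinc.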